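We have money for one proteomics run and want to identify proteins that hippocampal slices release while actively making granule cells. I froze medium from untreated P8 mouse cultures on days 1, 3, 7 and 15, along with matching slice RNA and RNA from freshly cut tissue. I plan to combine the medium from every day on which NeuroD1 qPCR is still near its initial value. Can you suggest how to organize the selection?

That rule could fill your pool with medium from slices making very few neurons. Whole-slice NeuroD1 can remain near baseline through day 15 despite a roughly 90% loss of granule cell production, however well it marks progenitors in vivo.

Keep the media separate. Measure DCX and Hes5, normalize to your reference gene, and compare with the freshly cut tissue. Both typically drop by about half within three days, then to 20–30% of baseline, understating the real loss. Day 1 is therefore your best candidate. This timing has limited support, so verify the decline with BrdU/Prox1 counts in matching cultures before paying for the run.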